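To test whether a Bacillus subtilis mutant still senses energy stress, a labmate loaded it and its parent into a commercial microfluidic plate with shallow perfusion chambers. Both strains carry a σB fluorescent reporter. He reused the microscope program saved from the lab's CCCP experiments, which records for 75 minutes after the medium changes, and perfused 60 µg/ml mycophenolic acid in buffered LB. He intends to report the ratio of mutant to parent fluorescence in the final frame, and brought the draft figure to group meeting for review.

That ratio could make a completely unresponsive mutant look normal, because at 75 minutes even the parent will have made little extra reporter. The saved program fits 40 µM CCCP, with its transient response and half-maximal time near 20 minutes. Mycophenolic acid at his dose is about ten times slower, needing some 190 minutes to reach the midpoint of a lasting rise. A different chamber does not remove the wait for guanine nucleotides to run down.

The experiment should be repeated with dye to establish when the drug arrives, followed by images every 10 minutes for ten hours or more. For the parent, he should divide the rise above baseline by the maximum rise and find where this fraction holds above roughly 0.9. Six to eight hours is a reasonable guess, but it is extrapolated from a mother machine and needs checking in his plate.

Once both mean traces are flat, he should average four to six frames, subtract each strain's baseline and compare the increases. Crowded chambers need watching, and a ΔrsbP strain will show what a lost response looks like.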